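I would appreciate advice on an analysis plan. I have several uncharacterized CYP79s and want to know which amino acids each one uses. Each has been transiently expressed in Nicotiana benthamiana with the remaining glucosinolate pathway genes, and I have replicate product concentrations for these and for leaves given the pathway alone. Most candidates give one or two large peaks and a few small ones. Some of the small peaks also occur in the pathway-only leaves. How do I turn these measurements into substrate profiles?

The amount found in pathway-only leaves is not a constant that sits underneath every sample. Introducing an active CYP79 can drive it below detection. Deducting it can consequently erase a real minor product, and extra replicates only make that biased answer more precise. Your large peaks are barely affected, but those within a few times the background need care.

First, for each doubtful amino acid, run two controls with the candidates: the pathway alone, and the pathway plus an active CYP79 that cannot use that amino acid. CYP79D2 serves for phenylalanine and CYP79A2 for leucine. Keep partner genes and individual strain doses equal, and look for all products in both.

Second, publish the concentrations as measured, next to both controls and the limits of detection.

Third, ask whether the unrelated enzyme reduced the background. Only a background shown to hold steady can justifiably be deducted. The effect is known from very few observations with strong enzymes, and competition is only a possible explanation. A weak candidate may suppress less, so the enzyme control is no substitute blank.

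Fourth, express any attributed yield as an interval. Its top is the candidate mean. Its bottom is that mean minus the pathway-only mean, or zero if this is negative. Sampling error is additional, and the interval presumes that the candidate does not raise host synthesis.

Fifth, take a significant rise above pathway-only leaves as evidence of substrate use, and regard a matching level as an open question. If a productive candidate keeps a peak that an equally active control abolishes, follow up by measuring oxime formation in microsomes with that single amino acid.

Finally, obtain profiles with both the aliphatic and aromatic core pathways before ranking or dismissing anything, since even a weak enzyme's leading product can change. Examine chain elongation separately. Each profile shows what the enzyme can accept under those conditions, and leaves its native function unproven.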